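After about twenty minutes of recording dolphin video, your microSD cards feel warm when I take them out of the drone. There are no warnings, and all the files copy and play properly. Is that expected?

Yes, that is normal. Video writes to the card continuously, and the drone's electronics warm it further. With no warnings and files that copy and play properly, you can keep using the cards as you are.

The usual routine between flights is all they need:

1. Stop recording and wait a few seconds before powering down, so the last file closes properly.
2. Remove the card with the drone off and your hands dry, since salt water corrodes the contacts.
3. Keep the drone and spare cards in the shade, with used cards in a separate case so they don't get mixed up.
4. Copy the footage to two places, including any SRT files holding flight data, then format the card in the drone.

I would only set a card aside if it became too hot to hold, looked warped, or began giving write errors or damaged files.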